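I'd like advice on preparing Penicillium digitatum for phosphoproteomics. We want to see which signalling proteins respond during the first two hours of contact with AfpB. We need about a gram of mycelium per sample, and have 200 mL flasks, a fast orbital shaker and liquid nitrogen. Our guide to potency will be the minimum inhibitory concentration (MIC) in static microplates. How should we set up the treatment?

The delicate step is taking a potency figure out of a small assay and into a bulk culture. Such a figure describes one set of growth conditions, and may mislead badly once several of them change.

It would be natural to put a small fraction of the MIC into each flask with the spores. With AfpB and this fungus, that can cost you the whole sample. In strongly shaken flasks, about MIC/60 can prevent growth and MIC/130 can reduce it by some 95%, even in richer broth with more spores. The reason has not been established. Whatever grew would also reflect prolonged exposure, which can push some genes in the opposite direction from brief treatment.

Since you want the early response, grow the cultures untreated for two days. Then add AfpB at MIC/4, and harvest and freeze at intervals over your two hours, alongside matched buffer controls. Expect no visible change. This dose alters transcription within one to three hours, though you should confirm the timing for phosphorylation. If you later need growth under continuous exposure, titrate separately in those same flasks, from MIC/16 down to about MIC/1,000.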